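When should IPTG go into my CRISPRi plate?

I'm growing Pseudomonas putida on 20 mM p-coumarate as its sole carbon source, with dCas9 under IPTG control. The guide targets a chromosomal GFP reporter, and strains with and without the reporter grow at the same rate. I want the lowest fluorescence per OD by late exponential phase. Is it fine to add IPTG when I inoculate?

Yes, add it at inoculation. Waiting for early exponential growth can help when the silenced gene is needed to use the only carbon source, possibly because weakly repressed cells otherwise take over during outgrowth. Your guide targets GFP, which makes no difference to growth in your strain, so those cells gain no advantage. Starting early simply gives more doublings to dilute the GFP already present, which matters for such a stable protein. Subtract background, divide fluorescence by blank-corrected OD, and compare with an induced non-targeting control at similar density.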